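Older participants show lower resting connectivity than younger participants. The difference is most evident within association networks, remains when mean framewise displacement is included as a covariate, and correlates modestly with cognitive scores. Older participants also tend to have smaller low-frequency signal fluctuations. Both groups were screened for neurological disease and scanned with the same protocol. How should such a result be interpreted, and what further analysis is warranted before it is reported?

The result is best interpreted as an age difference in BOLD correlation, consistent with the ageing literature but not yet attributable to neural communication. Smaller fluctuations are the main concern, because a weaker signal against similar noise lowers correlations even when coupling is unchanged, and vascular ageing can produce exactly that.

The following analyses are warranted, in order of priority:

- Adjust each connection for fluctuation amplitude in its two regions, and examine covariance alongside correlation. Report adjusted and unadjusted effects, since amplitude is partly neural. Blood pressure, medication and white matter lesion burden help assess the vascular contribution.
- Repeat the comparison in motion-matched subgroups, censoring above about 0.2 mm and equalising retained data. A mean displacement covariate does not fully control motion.
- Account for atrophy using individual grey matter masks and regional volume covariates, because partial volume effects dilute signal.
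- Compare within-network and between-network connectivity, with and without global signal regression. Lower within-network values alongside preserved or higher between-network values are harder to explain by simple signal loss.
- Test the cognitive association controlling for age, education and motion, since group differences alone can create it.

An effect that survives supports altered network organisation, although a cross-sectional design cannot demonstrate individual decline. One that largely disappears after amplitude adjustment remains reportable, as a difference whose neural and vascular contributions these data cannot separate.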